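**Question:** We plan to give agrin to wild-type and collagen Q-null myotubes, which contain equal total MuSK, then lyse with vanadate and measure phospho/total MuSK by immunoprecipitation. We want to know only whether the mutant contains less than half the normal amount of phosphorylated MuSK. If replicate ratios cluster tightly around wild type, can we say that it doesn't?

**Best answer:** Dephosphorylation during lysis is the usual fear, but your vanadate addresses that.

More interesting is that your lysate mixes molecules that can respond with ones that can't, and a mixture may misrepresent its members. Averaged chromatin profiles of yeast's unstable transcripts, for instance, show a dip contributed mostly by entries that may be misclassified.

Here, losing collagen Q reduces surface MuSK without changing the total, which masks stronger activation per surface receptor. That misleads anyone making a claim about the receptors that agrin reaches. Your claim, however, concerns the summed amount. Equal ratios multiplied by equal totals give equal amounts of phosphorylated MuSK, wherever it sits.

So yes. Run the ordinary immunoprecipitation with vehicle controls, and report that net MuSK phosphorylation isn't halved.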